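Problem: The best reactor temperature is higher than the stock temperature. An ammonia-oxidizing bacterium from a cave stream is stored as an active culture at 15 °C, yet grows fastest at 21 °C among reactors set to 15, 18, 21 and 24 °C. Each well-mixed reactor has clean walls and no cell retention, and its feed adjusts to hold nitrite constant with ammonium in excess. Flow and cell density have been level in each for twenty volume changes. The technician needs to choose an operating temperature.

Use 21 °C. A warm peak is suspect when it comes from the first few generations after a temperature shift, since cells may slow during later transfers. Here, twenty volume changes at constant flow and density represent nearly thirty doublings at a stable rate, so the cells have already shown that they can sustain it.

Calculate each growth rate as usual for steady state, dividing flow by working volume. Report the temperature with the highest value as the best of those tested. No additional subculturing is needed.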